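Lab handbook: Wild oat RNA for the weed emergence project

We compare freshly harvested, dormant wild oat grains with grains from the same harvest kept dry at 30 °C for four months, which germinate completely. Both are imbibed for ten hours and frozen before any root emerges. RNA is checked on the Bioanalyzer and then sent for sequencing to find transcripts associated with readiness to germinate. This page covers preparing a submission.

Only one group has spent months in the warm. Despite full germination, its RNA Integrity Number (RIN) may be about two units lower, and ten hours in water is unlikely to restore it.

1. Forecast each group separately. If dormant grains give 8 to 9, plan on 6 to 7 for stored grains. Confirm with a pilot, because this estimate rests on one red rice genotype.
2. Arrange acceptance of values near 6, with one tolerant library method throughout. A cutoff of 7 could eliminate the entire stored group.
3. Extract both groups together. Uniformly lower stored replicates beside intact controls suggest a treatment effect that re-extraction will not fix. Troubleshoot falling controls, erratic replicates or values well below 6.
4. Also incubate both groups for several days somewhere too cold for germination. This supplies a second low-RIN group as a check, whereas adjusting statistically for RIN can erase dormancy signal.
5. Compare expressed gene counts, top transcripts and clustering. If the first two hold steady and only one stored group diverges, degradation is unlikely to be the main driver, although individual transcripts may be biased.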